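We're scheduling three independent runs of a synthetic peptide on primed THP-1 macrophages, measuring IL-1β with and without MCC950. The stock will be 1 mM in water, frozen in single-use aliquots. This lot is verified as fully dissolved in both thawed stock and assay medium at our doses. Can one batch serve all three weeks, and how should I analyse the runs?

Repeated thawing is the obvious worry, and single-use aliquots remove it.

An aqueous peptide stock given to phagocytes does recall candidalysin. Water can leave that peptide as microparticles, hiding activity and perhaps creating NLRP3 dependence through their uptake. Findings are inconsistent across labs, so its users should check for particles and try neat DMSO at around 1 µM and below.

Those errors arise only when some peptide is out of solution. Yours is shown to dissolve under the very conditions you'll use, which is when water is appropriate.

Use the one water batch, thawing an aliquot for each run. Keep treated and control wells on the same plate, with an hour's pretreatment in 2 µM MCC950 and nigericin as the positive control. Average the technical replicates, and analyse the three runs as paired observations.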